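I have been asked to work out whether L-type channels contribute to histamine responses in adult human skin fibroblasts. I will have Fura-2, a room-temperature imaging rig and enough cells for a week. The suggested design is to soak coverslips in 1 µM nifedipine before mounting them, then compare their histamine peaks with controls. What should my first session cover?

I should record two minutes before adding nifedipine, then watch it alone for the full exposure under my usual illumination, alongside vehicle. It raises the Fura-2 signal in WI-38 lung fibroblasts, and presoaking could hide a similar rise that distorts my comparison. In skin cells, that needs checking.

If only the drug gives a rise, I will abandon it and first try about 50 mM KCl replacing equimolar NaCl. An unrelated L-type blocker, inactive alone, must then reduce both potassium and histamine responses. If nifedipine is silent and blocks potassium-evoked entry, I will keep the suggested design.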